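Kaempferol, a yellow plant compound, can hold back staphylococci overnight at one concentration and let them grow at a few times that concentration. Clumping or precipitation may explain the reversal. A substance that disperses poorly can thus have a narrow working window, which a protocol built on excess will miss.

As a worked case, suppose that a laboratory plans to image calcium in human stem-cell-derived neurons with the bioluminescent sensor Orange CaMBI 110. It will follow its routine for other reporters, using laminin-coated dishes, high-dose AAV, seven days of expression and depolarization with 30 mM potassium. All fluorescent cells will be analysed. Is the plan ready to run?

A large virus dose followed by a week's wait amounts to testing one high concentration of sensor. If that lies beyond the window, responses will be understated, and the neurons may be wrongly judged immature.

This sensor does have an upper limit. At high expression it forms puncta, possibly by cross-linking, in cells that go on fluorescing but give scant bioluminescence and do not respond. In heavily transduced neuronal cultures, qualitative evidence favours day 4, with extensive aggregation a day later. Stem-cell-derived neurons may keep a different schedule.

The plan therefore needs a pilot. Score puncta at high magnification daily from day 3, and test sister dishes with potassium. Choose the earliest day with diffuse fluorescence and a measurable rise in bioluminescence, trying less virus if puncta come first. Remove punctate cells from the analysis before viewing responses, and state the proportion removed.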